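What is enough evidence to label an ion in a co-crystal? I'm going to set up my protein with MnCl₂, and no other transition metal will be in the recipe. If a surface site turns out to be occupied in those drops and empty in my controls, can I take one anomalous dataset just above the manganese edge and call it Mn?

An element's anomalous signal jumps at its own absorption edge but persists at other energies, so it is the jump that identifies it. Your single dataset could miss a second occupant, and a site that fills only with MnCl₂ can hold zinc even when the recipe lists none.

Ask the beamline for a fluorescence spectrum at around 12 keV. If manganese is the sole metal, carry on with your usual confirmation. If zinc is present, locate the edges and measure one crystal at approximately 6.50, 6.60, 9.60 and 9.70 keV, plus either side of any other detected metal's edge. You need both zinc energies, as manganese itself gives a peak at 9.70 keV.

Build the anomalous maps from the same phases to the same resolution. Normalize them before comparing, with well-ordered sulfur peaks as your first choice to try, because σ heights depend on noise.

Until you can do this, model Mn provisionally and note that zinc remains possible. Once you have the maps, label the site with every metal whose edge produces a jump there.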